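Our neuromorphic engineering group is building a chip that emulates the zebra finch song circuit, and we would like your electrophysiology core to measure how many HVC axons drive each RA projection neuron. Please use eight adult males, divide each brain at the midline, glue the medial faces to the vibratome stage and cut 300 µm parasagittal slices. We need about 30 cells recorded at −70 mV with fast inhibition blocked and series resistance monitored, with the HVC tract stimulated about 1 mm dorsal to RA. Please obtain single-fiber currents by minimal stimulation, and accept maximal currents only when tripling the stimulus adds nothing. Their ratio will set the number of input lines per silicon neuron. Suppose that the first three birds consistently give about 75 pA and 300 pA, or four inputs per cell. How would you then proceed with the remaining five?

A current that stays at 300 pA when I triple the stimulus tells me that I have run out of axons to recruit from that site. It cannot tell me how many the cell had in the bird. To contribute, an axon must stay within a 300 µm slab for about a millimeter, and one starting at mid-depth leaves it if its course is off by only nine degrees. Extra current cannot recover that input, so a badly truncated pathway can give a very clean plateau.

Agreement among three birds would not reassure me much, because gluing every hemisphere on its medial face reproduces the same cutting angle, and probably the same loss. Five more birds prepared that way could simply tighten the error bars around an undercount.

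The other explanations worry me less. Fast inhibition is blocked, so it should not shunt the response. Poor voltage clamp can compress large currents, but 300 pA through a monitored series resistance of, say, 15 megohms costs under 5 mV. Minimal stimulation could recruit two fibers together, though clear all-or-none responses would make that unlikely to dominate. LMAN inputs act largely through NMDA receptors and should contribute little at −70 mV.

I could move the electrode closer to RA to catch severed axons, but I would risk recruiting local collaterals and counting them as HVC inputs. The better question is whether the blade follows the tract at all. The midline is a convenient surface to glue, but nothing requires HVC axons to run parallel to it. At a mismatch of twenty degrees they would drift about 360 µm over that millimeter, so even a somewhat thicker slice would lose many of them. The angle is therefore what I would change.

In the next two birds, I would cut one hemisphere as specified and mount the other on a ramp, tilted to follow the fibers entering RA, with recording conditions unchanged. Larger maximal currents with single fiber currents still near 75 pA would show that the flat cut was severing inputs. If the first tilt did not help, I would check its direction and try another angle before trusting the flat result. The last three birds would all be cut in the plane giving the largest maximal currents, and I would base the count on that plane alone, still as a lower bound. Please do not fix the chip at four lines meanwhile.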